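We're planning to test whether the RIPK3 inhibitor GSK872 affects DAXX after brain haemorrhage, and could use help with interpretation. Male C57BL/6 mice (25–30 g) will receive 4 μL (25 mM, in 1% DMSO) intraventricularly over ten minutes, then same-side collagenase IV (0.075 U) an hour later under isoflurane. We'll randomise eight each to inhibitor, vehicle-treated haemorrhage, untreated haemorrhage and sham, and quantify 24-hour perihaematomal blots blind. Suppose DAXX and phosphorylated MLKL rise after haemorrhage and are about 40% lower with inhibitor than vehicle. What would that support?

A cell beside the future haematoma first meets your injection after it has mixed with cerebrospinal fluid and diffused through tissue. The DMSO could conceivably injure it, but you are giving only 0.04 μL. In roughly 35–40 μL of fluid that is about 0.1%, and it falls further during the hour before collagenase. Solvent injury would generally require much greater exposure. Your vehicle group also receives the same amount, and comparison with untreated haemorrhage will reveal any injection effect, so DMSO cannot reasonably explain the reduction.

The cell's exposure to inhibitor is less certain. Your 100 nmol would average roughly 200 μM across the brain before binding and clearance, but GSK872 is poorly water-soluble and is unlikely to dissolve fully at 25 mM in 1% DMSO alone. Check the preparation, because free exposure may be far below nominal. Underdelivery would not create a 40% difference, although micromolar exposure can affect other kinases or promote RIPK3-dependent apoptosis. That limits claims about specificity and survival, and makes cleaved caspase-3 worth adding to the blots.

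Over the following hours, vessels leak and the cell encounters blood products and inflammatory signals that can activate RIPK3. The drug arrived first, and injury signalling is still active at 24 hours, so your timing is sensible. Lower phosphorylated MLKL is the expected sign that the pathway was inhibited.

Your result would support the conclusion that GSK872 pretreatment blunts the haemorrhage-associated rise in DAXX alongside necroptotic signalling. This is consistent with DAXX abundance depending partly on RIPK3 activity, either directly or through reduced injury and inflammation. It would not establish that RIPK3 binds or phosphorylates DAXX, that DAXX causes cell death, or that treatment after a bleed would work.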